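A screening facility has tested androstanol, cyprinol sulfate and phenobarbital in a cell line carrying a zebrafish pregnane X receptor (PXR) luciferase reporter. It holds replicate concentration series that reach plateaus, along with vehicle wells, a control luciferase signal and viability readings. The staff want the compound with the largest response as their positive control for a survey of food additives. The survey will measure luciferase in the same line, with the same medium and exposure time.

Rank the compounds by their fitted reporter maxima and take the highest. The justification follows from how the signal arises.

A compound added at concentration C reaches some level inside the cell, set by uptake and removal. It activates the receptor, which drives luciferase production. Because activation saturates, the response is usually well described by

R = B + (M − B) × C^n/(EC50^n + C^n),

where B is the baseline, M is the maximum, EC50 is the half-maximal concentration and n is the slope. The fitted values therefore describe the compound together with the cells, the exposure and the readout.

That dependence causes trouble when reporter maxima are used to predict enzyme induction in primary zebrafish hepatocytes. Steroids and bile salts can fall down the ranking there, possibly because hepatocytes clear them faster, though the explanation is untested. Here, the survey uses the line, medium, timing and readout that produced the curves. Whatever these cells do to each compound is already included, so M estimates exactly the quantity wanted.

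1. Exclude concentrations that reduce viability.
2. Divide each well's reporter signal by its control luciferase signal, and then by the mean ratio for vehicle wells.
3. Fit the equation for each compound, and obtain a confidence interval for M.
4. Select the highest M. If the leaders cannot be distinguished, take the one with less scatter or better solubility.
5. Choose a concentration near the plateau. Setting the fraction of the full response to f and rearranging gives C = EC50 × [f/(1 − f)]^(1/n). For 90% of the response and a slope of one, this is nine times the EC50. Confirm that it lies within the soluble, well-tolerated range.
6. Put that concentration and its vehicle on every survey plate.

The existing curves are sufficient for this choice, and no hepatocyte experiment is needed.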